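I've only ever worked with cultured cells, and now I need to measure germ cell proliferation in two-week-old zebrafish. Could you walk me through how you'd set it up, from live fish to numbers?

I'd use phospho-histone H3 (pH3) with Vasa staining, under your approved animal protocol. EdU immersion can miss dividing larval germ cells even when gut and gonadal soma label well, whereas pH3 needs no uptake. This varies between labs, so pilot EdU against pH3 in wild types before relying on it (try 400 µM, four hours, 28°C, with no-EdU controls).

1. Euthanize 10 to 15 fish per group with buffered tricaine. Match age and body length, which strongly affects gonad development.
2. Fix overnight in 4% paraformaldehyde at 4°C.
3. Open the belly and permeabilize in 0.5% Triton for an hour. Cryosection if penetration is poor.
4. Block, then stain with mouse anti-pH3 (tyramide amplified), rabbit anti-Vasa and DAPI. Include a no-primary control.
5. Take confocal stacks of the gonads, just below the swim bladder.
6. Calculate the percentage of Vasa-positive cells with pH3, including nucleus-wide signal, treating each fish as one replicate.

This is a relative index, since G2 and meiotic cells may also stain. Confirm differences with germ cell counts two days apart.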